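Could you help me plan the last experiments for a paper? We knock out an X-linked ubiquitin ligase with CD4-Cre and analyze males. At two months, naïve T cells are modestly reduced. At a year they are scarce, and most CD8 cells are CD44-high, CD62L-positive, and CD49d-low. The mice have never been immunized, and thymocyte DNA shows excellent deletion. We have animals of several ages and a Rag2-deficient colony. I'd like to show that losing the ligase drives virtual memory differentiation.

First find out whether those CD8 cells lack the ligase gene. CD4-Cre leaves under 1% of thymocytes undeleted. If mutants dwindle and divide poorly, the resulting lymphopenia can drive that remnant to take over a subset and acquire the very markers you describe. Your thymocyte DNA would look the same either way.

1. Obtain absolute CD4 and CD8 subset counts at about 2, 6, and 12 months, with Cre-negative littermates. Don't dismiss a lineage or age because its CD44-high percentage is normal.

2. Give priority to this experiment, because it decides what the paper says. Sort naïve, CD62L−CD44+, and CD62L+CD44+ cells of both lineages from young and old males. Run genomic PCR that distinguishes the floxed allele from the deleted one. Where and when escapees appear varies by gene, so test every fraction.

3. For samples with both bands, measure the floxed exon by qPCR against an unaffected locus, calibrating to Cre-negative floxed males. Calculate r = 2^(−ΔΔCt). Your males have one copy, so r is the undeleted cell fraction, and the mutant count is the subset count multiplied by (1 − r).

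4. Look for the defect in young mice, using subsets shown to be deleted. Give BrdU for 14 days and chase for 60 to help separate low production from poor persistence. Transfer dye-labeled naïve cells into your Rag2-deficient hosts, checking homing on day 2 and division on days 4 to 7. Mutants that arrive but cannot divide are unlikely to have built the population in your old mice. To ask about true memory, delete inducibly after a primary response.

If the population retains the gene, write up loss of mutant cells with compensatory outgrowth of undeleted cells. That alone won't tell you whether survival or proliferation failed. If it is fully deleted, altered differentiation and homeostatic expansion of mutants both remain candidates. For now, describe it only by its surface markers.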